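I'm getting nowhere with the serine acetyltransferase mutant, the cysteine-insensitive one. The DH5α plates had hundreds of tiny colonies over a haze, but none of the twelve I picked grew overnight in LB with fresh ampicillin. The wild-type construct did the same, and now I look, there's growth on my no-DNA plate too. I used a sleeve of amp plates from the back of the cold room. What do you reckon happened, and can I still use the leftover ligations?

Your ampicillin plates have almost certainly gone off. Growth without DNA shows that selection failed, so you picked untransformed cells, which then couldn't grow in fresh ampicillin. Nothing here implicates the mutant, and the ligations should be fine if they were frozen or spent a few days at 4 °C.

1. Pour fresh LB plates with 100 µg/mL ampicillin or the more stable carbenicillin, adding it once the agar has cooled to about 55 °C.
2. Transform 2 to 5 µL of each ligation into 50 µL of DH5α, recover for 45 to 60 minutes in SOC, and plate both a tenth and the concentrated remainder.
3. Include no-DNA and uncut plasmid controls. The first should be blank and the second crowded. If the no-DNA control still grows, check the antibiotic stock and try another batch of cells.
4. Pick well-separated colonies at about 16 hours, before satellites develop.

If only the uncut plasmid gives colonies, redo the ligations. If only the wild-type construct does, try the mutant at 30 °C, with 0.5% glucose if its promoter is lac-controlled.

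Should you be short of ligation, wash the old transformation plates with LB and spread dilutions on fresh ones, as real transformants may be hiding in the haze. Discard the old sleeve, and use new plates within about a month.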